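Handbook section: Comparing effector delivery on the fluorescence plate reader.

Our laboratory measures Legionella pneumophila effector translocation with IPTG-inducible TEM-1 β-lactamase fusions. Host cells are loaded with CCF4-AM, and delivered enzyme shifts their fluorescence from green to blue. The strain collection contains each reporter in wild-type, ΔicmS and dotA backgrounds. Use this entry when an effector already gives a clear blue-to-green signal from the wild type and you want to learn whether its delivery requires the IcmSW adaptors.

The usual inoculum is a motile, post-exponential culture, but it biases this comparison. As ΔicmS bacteria enter stationary phase, ClpAP removes their coupling protein, DotL, and delivery falls even for adaptor-independent cargo. This happens inside the bacterium whatever the reporter, and a phase-matched wild type does not share the loss.

1. Follow both strains from early exponential into stationary phase, blotting equal cell amounts for DotL every hour. This shows where the mutant's DotL starts to fall on our own density scale.
2. Start IPTG in early exponential phase and continue for about 2.5 hours, at a dose giving similar, detectable fusion levels. Unequal expression would confound the readout. The duration is a practical choice that has not been optimized.
3. **Collect all strains in late exponential phase, before the mutant's DotL falls.** This step matters most. Dot/Icm is already competent, so do not wait for motility. Advance the induction if it would finish too late.
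4. Wash the bacteria and centrifuge equal numbers onto the host cells to synchronize contact. After one hour, load the dye and read the plate as usual.
5. Include RalF and SdeA fusions on every plate. RalF needs no adaptor and reports on the apparatus, while SdeA shows that true dependence is detectable.
6. Using blue-to-green ratios within the assay's linear range, calculate (ΔicmS − dotA) / (wild type − dotA). The dotA wells remove signal unrelated to secretion.
7. Require a value near one for RalF and a much smaller one for SdeA. If RalF is low with normal expression, repeat with younger cultures, because DotL loss is the likely cause. The size of that bias is not well established, so run RalF at both phases if you need an estimate.

Keep using motile cultures for routine infections. This schedule may miss natively expressed effectors, which often appear late, and ΔicmW or other backgrounds need their own DotL time course.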